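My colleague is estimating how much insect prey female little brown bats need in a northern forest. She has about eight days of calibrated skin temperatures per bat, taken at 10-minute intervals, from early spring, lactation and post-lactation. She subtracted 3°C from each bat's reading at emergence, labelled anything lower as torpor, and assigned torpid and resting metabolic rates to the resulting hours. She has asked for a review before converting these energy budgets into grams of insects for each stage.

The prey estimates depend on the torpor hours, and those need rescoring first. In a cool forest, a bat may leave without ever registering warm skin. Its cutoff is then too low, torpid hours are charged at the much higher resting rate, and its food requirement is inflated. Early-spring and post-lactating females are most exposed, so the comparison among stages is distorted too. The mode is no remedy, because days of cold can place it within torpor.

I recommend this revision.

1. Pool each female's valid readings over her whole record, since one day may lack any warm spell.
2. Take her 80th percentile and subtract 3°C. This draws on warm readings whenever they occurred.
3. Plot both values on her trace and confirm that the percentile lies among truly warm readings. This check matters most, because the rule works only if more than about a fifth of the record is warm. Compare cutoffs among stages. Cutoffs in the twenties, or long cold stretches labelled normal, indicate failure.
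4. Score torpor for two or more consecutive readings below the cutoff.
5. Run each day from the final return to the next emergence, or midnight to midnight if she stayed in. Discard days missing over 60 minutes.
6. Total the daily bout minutes and record the daily minimum temperature.

Keep females that fail the check, treating their torpor hours as lower bounds and their prey needs as probably overstated. Recalculate the budgets with a higher percentile, with other margins, and without those females. See whether the minima support the same stage differences in torpor. These precautions are sensible but untested.

The percentile and margin also lack physiological validation, and skin can differ from core temperature by up to 6°C. No percentile repairs an entirely cold record. Firmer thresholds would require simultaneous core temperature or metabolic measurements.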